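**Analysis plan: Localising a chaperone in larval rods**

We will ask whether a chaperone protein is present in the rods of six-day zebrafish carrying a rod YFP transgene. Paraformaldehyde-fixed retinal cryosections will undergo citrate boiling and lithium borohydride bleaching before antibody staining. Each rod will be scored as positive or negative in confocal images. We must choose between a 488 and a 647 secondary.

YFP can remain fluorescent in fixed zebrafish retina after both treatments, even though boiling quenches GFP. A green rod could therefore contain no chaperone at all. As findings are inconsistent across laboratories, we will image our own unstained sections before and after the full treatment, at the scoring exposure, beside treated sections from non-transgenic siblings. The 488 secondary will be acceptable only if transgenic rods fall to sibling background. With any remaining signal, or without a completed check, we will score the chaperone using 647.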